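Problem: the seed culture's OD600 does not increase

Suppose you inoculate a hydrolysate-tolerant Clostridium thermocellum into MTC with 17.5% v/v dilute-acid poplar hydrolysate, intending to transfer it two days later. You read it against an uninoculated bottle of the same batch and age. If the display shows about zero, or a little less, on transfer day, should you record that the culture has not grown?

OD600 combines cell scattering with dissolved color, and this organism can lighten this medium enough to read below the blank. Negative readings and observed fading, rather than color measurements, underlie that statement. For a flat trace, spin culture and blank away from air and promptly compare supernatants against water. For a lighter culture supernatant or negative trace, first try tracking whole-sample OD minus its own supernatant OD, both against water. This is untested here, and precipitate inflates it, so confirm rises by pellet protein. Keep the bottle, and transfer it once growth is confirmed.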